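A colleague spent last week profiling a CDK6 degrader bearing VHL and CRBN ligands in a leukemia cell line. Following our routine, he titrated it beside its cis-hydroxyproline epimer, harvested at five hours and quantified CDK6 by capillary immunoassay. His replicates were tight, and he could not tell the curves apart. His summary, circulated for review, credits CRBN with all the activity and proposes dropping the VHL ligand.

The measurements look sound, but the proposal assumes that equal doses gave equal concentrations inside the cells. One inverted stereocenter can improve uptake or retention. Since this epimer still recruits CRBN, it could tie with a parent that relies heavily on VHL. The summary should call VHL's role undetermined.

The essential revision is to titrate the parent in wild-type and matched VHL-knockout cells, collecting several time points. Only if both potency and rate hold steady can he say that VHL offers no detectable benefit in this line. Any shift should be confirmed in another clone.

He should include the epimer on the knockout plate. If it outperforms the parent there, it has an advantage unrelated to VHL.

To see whether that advantage reflects exposure, he should obtain CRBN tracer IC50s in living and lysed cells at about two, five and seven hours. Similar lysate values with a lower live/lysed ratio for the epimer would support that reading. Such behavior is sparsely documented, so his own pair needs testing.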